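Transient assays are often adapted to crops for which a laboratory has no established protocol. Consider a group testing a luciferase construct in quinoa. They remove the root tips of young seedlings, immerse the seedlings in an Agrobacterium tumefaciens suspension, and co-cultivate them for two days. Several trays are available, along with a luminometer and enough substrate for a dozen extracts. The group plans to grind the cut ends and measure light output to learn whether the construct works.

Locate expression before choosing tissue, because a wound can promote transformation without being its site. In young ice plant seedlings given strain EHA105, removing the root tip raises the transformation rate, yet GUS staining appears mainly in cotyledons and not in roots, so cotyledons are harvested. That pattern rests on limited evidence and may not hold in quinoa. Infect a parallel batch with intron-containing GUS, which bacteria cannot splice, stain the seedlings whole, and extract the organ that stains most consistently. Otherwise, a dark extract may reflect only the choice of tissue.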